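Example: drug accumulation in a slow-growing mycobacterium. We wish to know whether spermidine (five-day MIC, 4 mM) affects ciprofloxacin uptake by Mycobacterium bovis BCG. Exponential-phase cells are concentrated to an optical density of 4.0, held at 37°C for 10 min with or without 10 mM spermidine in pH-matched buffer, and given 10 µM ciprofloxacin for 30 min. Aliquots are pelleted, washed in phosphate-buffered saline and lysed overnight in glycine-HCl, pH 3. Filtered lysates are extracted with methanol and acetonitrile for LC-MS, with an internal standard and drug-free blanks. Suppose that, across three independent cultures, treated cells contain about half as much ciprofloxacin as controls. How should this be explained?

My first concern is that 10 mM spermidine is 2.5 times the MIC, so I might be measuring dying cells. But that MIC describes growth inhibition over five days, whereas this exposure lasts 40 minutes, roughly 3% of a BCG generation, in a much denser suspension. To halve accumulation through death, about half the cells would have to become leaky or lose their drug in that time. That seems unlikely, and matching the pH removes the obvious source of rapid injury.

Could the drug run out or the measurement mainly reflect carryover? At this density, I estimate only a few microlitres of cells per millilitre, so even tenfold concentration inside them would consume just a few percent of the ciprofloxacin. Washing removes the medium and some cellular drug, but both groups receive the same wash. Meanwhile, spermidine is in thousandfold excess, and polyamines can restrict porin channels well within the ten-minute preincubation.

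I would read this as a real, roughly twofold reduction in ciprofloxacin accumulation, most likely because spermidine reduces entry through porin-like channels in the outer envelope. A single 30-minute measurement does not prove that route or exclude altered efflux, so I would need an early uptake time course before claiming the mechanism.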